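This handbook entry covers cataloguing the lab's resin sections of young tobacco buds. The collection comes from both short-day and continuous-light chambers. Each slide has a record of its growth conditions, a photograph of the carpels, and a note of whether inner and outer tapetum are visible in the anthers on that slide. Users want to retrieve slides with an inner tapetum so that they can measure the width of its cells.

A hasty review might reject slides with open carpels as impossible to stage, and so waste good material. Open carpels are ambiguous when they are the only evidence of anther development, because they persist before and after the inner tapetum forms. Here the tapetum was recorded directly from the sections to be measured, so ordinary sorting by those records is correct.

1. Select every slide whose record shows an inner tapetum. The layer has already been seen, so no age estimate or length calibration is needed to predict it.
2. Copy the outer tapetum score into the catalogue, because users may want to distinguish anthers with one layer from those with both.
3. Keep the chamber on the label. Lighting may alter developmental timing or cell size, although it does not change what was observed on the slide.
4. Mark torn or oblique sections, because they give misleading cell widths.
5. File slides from the same bud together, so that users do not count neighboring sections as independent samples.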